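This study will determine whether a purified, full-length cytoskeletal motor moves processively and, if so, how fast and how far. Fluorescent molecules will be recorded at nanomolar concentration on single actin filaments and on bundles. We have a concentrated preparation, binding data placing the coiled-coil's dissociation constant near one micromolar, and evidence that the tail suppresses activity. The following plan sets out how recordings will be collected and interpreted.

We will test the native motor first, diluting it immediately before loading. An equilibrium calculation at imaging concentration ignores dimers inherited from the stock. Their survival depends on an off-rate that neither Kd nor a generic on-rate establishes. Autoinhibition is also insufficient reason to stop, since only some molecules need be active.

1. We will confirm that the tag is strictly monomeric and sits away from the tail.

2. We will hold the stock at roughly ten to twenty times Kd or higher. For chain concentration C, we will calculate monomer as M = (Kd/4)(√(1 + 8C/Kd) − 1) and dimeric fraction as f = 1 − M/C. Stock and imaging values set the limits of f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t).

3. Most importantly, each chamber will be finished before any motor is diluted. We will mix to several nanomolar, start a timer and load at once, without cargo or activating lipid. Working dilutions will not be reused.

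4. We will begin with 1 mM ATP and 5–10 frames per second for a few minutes, extracting speeds and run lengths separately for each track. Step measurements will use about 2 µM ATP.

5. We will define the usable window from runs per actin length per minute against time since dilution, moving to unbleached fields.

6. We will load a matched sample that has stood diluted. A lower run frequency would support dimer carryover, although loss to tube walls could contribute.

7. Should an engineered dimer be needed, we will preserve native geometry and check speed and steps against whatever full-length runs are available on both tracks.

Support for this approach comes from myosin X alone, whose dimer fraction and lifetime under these conditions are unmeasured. It will fail if our dimers separate during loading.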